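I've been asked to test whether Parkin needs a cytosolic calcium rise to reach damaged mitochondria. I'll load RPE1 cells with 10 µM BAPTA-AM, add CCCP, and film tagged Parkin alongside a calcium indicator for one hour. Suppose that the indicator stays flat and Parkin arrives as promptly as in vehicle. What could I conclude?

Poor loading is the obvious worry, but a flat indicator trace in the same cells answers that.

I am, though, reading one step's requirements from a drug at its habitual dose, which misleads when the drug also disturbs another process feeding the measurement. Prolonged bafilomycin, meant to stop lysosomal digestion, probably also stalls proteins leaving the Golgi, disguising their destination. Likewise, 10 µM BAPTA-AM can halt general autophagy, so lingering mitochondria wouldn't show a mitophagy-specific need for calcium.

That error requires a readout that depends on degradation. Parkin arrives before anything is engulfed, so autophagy may well stall here without changing my answer. I'll keep 10 µM, compare arrival times, and conclude from that result that recruitment doesn't need a measurable cytosolic calcium rise.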